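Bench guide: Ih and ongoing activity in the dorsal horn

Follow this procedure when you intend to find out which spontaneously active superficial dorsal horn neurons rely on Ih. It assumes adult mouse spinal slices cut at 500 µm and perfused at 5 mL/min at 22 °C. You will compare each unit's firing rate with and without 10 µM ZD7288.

1. Prepare for two hours of perfusion, or at least 600 mL without recirculation. Most of this is for ZD7288, which can need well over an hour to suppress Ih almost fully in these slices.

2. Run 5 µM NBQX and 20 µM picrotoxin for 30 minutes and leave them on thereafter. Take control firing from the last five minutes, once they have taken effect.

3. Apply ZD7288 for the whole 90 minutes. Do not give up on a unit that looks unaffected at 20, because residual Ih may be sustaining it.

4. Count spontaneous spikes in the last five minutes. Leave out evoked activity, as the drug can raise it.

5. Repeat the schedule with vehicle in other slices to reveal rundown. Off-target action could also contribute to silence, so write that inhibition supports a role for Ih.

6. Mark units at one fifth of control or below as inhibited. Log recordings that end early with firing intact as unclassified, since block may have been partial, and reserve "resistant" for units above that threshold at 90 minutes.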